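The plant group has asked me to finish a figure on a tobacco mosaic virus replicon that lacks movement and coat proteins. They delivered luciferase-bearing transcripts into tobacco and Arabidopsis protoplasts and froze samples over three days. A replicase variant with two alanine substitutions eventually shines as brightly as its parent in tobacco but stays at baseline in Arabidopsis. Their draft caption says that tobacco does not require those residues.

Do I know which genome lit up the tobacco cells? Copying errors can restore wildtype, which can then dominate without any cell-to-cell movement. A requirement common to both plants would look peculiar to Arabidopsis.

Before approving the caption, I need Sanger traces from the input and tobacco time course, prepared by DNase digestion and RT-PCR with a no-reverse-transcriptase control. I'll plot the parental peak's height over the summed heights at every mutated position. An upward trend means tobacco penalizes the variant too, and I'll request a repeat from a clean, sequenced clone to address contamination.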